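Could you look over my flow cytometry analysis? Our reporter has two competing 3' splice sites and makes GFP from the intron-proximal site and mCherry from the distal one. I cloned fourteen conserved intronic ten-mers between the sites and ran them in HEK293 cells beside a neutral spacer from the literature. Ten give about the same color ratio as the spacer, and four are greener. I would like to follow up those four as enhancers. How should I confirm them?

Keep all fourteen for now, because your reading depends on that spacer being inert. It may have been chosen only for lacking exonic enhancers and silencers. Intronic elements are five to seven bases long and number in the hundreds, so it could easily carry one, and between competing sites they usually suppress the proximal site. Your ten could then be suppressors and your four inert. Fluorescence inherits this error just as a gel would.

1. Search the spacer and every new control, including cloning junctions, for exonic enhancers, exonic silencers and conserved intronic elements. Use every member of each motif family.
2. If you have no intronic catalog, take mammalian alignments and count five- to seven-base words in the 400 intronic bases on each side of internal exons. Keep words conserved more often than others of their length by chi-squared test, at Bonferroni-corrected p below 0.001.
3. Most importantly, clone six to nine unrelated ten-base controls and transfect each in triplicate. Some inserts shift splicing without any recognized motif. Avoid introducing stop codons.
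4. Convert calibrated signals to distal / (distal + proximal), checking by RT-PCR that color tracks the isoforms. Compare the controls with each other. Reclassify one only if it both matches a motif and shifts as predicted, and disclose that. Leave unexplained outliers on the plot.
5. Test each candidate against the mean of the retained controls, using a t test at p below 0.01. Weigh its effect against the variation among control sequences, which counting more cells cannot remove.
6. Test again against the most suppressive retained control to see which calls survive.

Until then, describe the ten as indistinguishable from the spacer, with activity unresolved. The expectation of suppression rests on few controls and mostly duplicated motifs, and it can change with position, flanks and cell type. Your panel will show the spacer's bias in your system. Any role in the native genes needs separate experiments.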